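What comes along with a stock besides the property I chose it for? The liver cell line IHH passes for normal, yet lacks a receptor that brings certain enzymes into peroxisomes. Its ether lipids are low before any treatment begins.

Hamster cells mislead in the other direction. They serve as blanks for particles aimed at human EGFR, but can show weak targeted delivery, probably through their own version of the receptor. In both cases, something the cells already had or lacked gets entered as a result.

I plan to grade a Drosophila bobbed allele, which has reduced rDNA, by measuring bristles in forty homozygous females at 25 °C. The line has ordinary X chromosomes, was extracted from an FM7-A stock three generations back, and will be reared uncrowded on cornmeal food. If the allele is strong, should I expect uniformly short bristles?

I'm assuming that a line descended from an engineered stock contributes nothing to my readout. Such stocks can pass on unlisted losses, which mimic defects, or unlisted extras, which cover them up. My risk resembles the hamster cells' more than IHH's: a second source of the very thing being tested. Spare rDNA would lengthen bristles in some females, and I'd call a strong allele weak or variable.

No analogy could locate that source, but it is known. FM7-A is an X;4 translocation, with its rDNA and essential X tip on an unmarked fourth chromosome. Balancer males need this piece, and ordinary flies tolerate it, so it can linger after Bar and Tubby are gone.

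I only suspect that my line retains it. Unlike a cell line's receptor, though, it can be crossed out. I'll bring in a recessive fourth-chromosome marker that leaves bristles alone, from an unrelated stock, and make it homozygous. That excludes the hidden piece, and those are the females I'll measure.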